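A reporter inside a living cell is also a treatment, and its effects can be mistaken for the cell's own behaviour. Sensitive calcium indicators, strongly expressed in certain mouse hippocampal neurons, raise their excitability, possibly by buffering calcium. Seizures can follow weeks later, so a time course may partly record the indicator's influence. Repeated measurement cannot remove something present throughout.

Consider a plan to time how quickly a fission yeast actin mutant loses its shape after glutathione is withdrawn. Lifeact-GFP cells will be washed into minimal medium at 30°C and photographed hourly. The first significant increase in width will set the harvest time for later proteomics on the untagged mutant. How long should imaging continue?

Lifeact, like the calcium indicator, acts throughout the observation. Its apparent effect is helpful, however, so watching for illness won't detect it. Limited evidence suggests that it partly corrects mutant shape. Widening could therefore look late or absent, and the harvest be mistimed.

Set the duration from a pilot of mutant and wild type, with and without reporter, both deprived and continuously supplemented. Measure septum width with calcofluor, and follow the untagged schedule if the curves differ. If even untagged cells show no response, try deleting a glutathione-degrading enzyme, with never-supplemented double mutants as controls. Any shape rescue uncovered would suggest action by intact glutathione rather than nutrition, and give you a relapse to time.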